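Functions share machinery, so disabling one often disables another, and the first takes all the blame.

A mutation that stops a horse virus's Rev protein from self-associating also disrupts its nuclear localization. RNA export then fails even for transcripts that tolerate poor self-association, which exaggerates how much that property matters.

A domain swap intended to prevent cleavage of the fly receptor Robo3 fails to do so, but abolishes binding to a partner that raises its surface levels. Poor signalling could falsely suggest that cleavage is essential.

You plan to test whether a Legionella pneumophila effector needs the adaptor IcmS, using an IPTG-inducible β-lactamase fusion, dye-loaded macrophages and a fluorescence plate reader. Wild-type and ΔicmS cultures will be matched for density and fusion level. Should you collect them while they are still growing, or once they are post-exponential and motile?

A single deletion stands for a single function, so any further damage will be misattributed.

| Change | Intended loss | Extra loss |
|---|---|---|
| Rev mutation | Self-association | Nuclear localization |
| Robo3 swap | Cleavage | Partner binding |
| ΔicmS | Adaptor activity | DotL, the exporter's coupling protein |

Only the mutant degrades DotL on entering stationary phase, so even matched cultures make independent effectors look dependent. Changing the reporter should not alter that.

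Choose growing cultures: unlike the other losses, this one comes late, and the exporter already works beforehand. The timing comes from CyaA assays, so check that adaptor-independent RalF gives equal, measurable signals from both strains. Induce for about 2.5 hours from early exponential phase, and harvest in late exponential phase, before DotL falls.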